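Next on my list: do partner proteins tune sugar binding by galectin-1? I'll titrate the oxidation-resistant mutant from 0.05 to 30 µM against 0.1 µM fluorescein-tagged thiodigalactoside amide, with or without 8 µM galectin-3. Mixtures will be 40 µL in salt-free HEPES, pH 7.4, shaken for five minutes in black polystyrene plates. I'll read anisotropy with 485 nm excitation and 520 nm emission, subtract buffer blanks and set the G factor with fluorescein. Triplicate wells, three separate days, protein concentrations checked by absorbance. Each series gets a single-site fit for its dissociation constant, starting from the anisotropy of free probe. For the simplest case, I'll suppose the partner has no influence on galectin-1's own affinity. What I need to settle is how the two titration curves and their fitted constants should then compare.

Anisotropy reports all bound probe, whichever protein holds it, so the main question is whether the partner binds the probe itself. Galectin-3 has its own galactoside-binding site, and thiodigalactoside derivatives are good ligands for it, typically with dissociation constants in the low micromolar range or below. To be negligible at 8 µM, it would need a constant of roughly 100 µM or more. With an illustrative value of 1 µM, it would instead hold about 90% of the probe before you add any galectin-1. Buffer blanks and the G factor do not correct for that.

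Galectin-3, at about 26 kDa, is also close in mass to the 29 kDa galectin-1 dimer. Moving the probe from one to the other may therefore change anisotropy very little, with the size and direction depending on how freely the fluorescein moves in each complex.

The curves will not superimpose, even if galectin-1's affinity is unchanged. Galectin-1 alone should rise from the free-probe value towards its plateau. With galectin-3, the curve should start high and be much flatter, possibly even sloping downward. A fit forced to start at the free-probe value will fit poorly and read that initial height as binding at very low galectin-1, giving a falsely small dissociation constant. If you float the baseline and enough amplitude remains, competition instead makes the apparent constant larger by about 1 + [galectin-3]/K, where K is galectin-3's constant for the probe. That is ninefold in my example. Neither shift would demonstrate tuning.

Titrate galectin-3 alone against the probe to obtain its constant and bound anisotropy, then fit the mixtures with a model in which both proteins compete. A cleaner test would use a sugar-binding-deficient galectin-3, such as R186S, after confirming that 8 µM leaves the probe's anisotropy unchanged. Only with such a partner should your simplest case give overlapping curves and equal constants.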